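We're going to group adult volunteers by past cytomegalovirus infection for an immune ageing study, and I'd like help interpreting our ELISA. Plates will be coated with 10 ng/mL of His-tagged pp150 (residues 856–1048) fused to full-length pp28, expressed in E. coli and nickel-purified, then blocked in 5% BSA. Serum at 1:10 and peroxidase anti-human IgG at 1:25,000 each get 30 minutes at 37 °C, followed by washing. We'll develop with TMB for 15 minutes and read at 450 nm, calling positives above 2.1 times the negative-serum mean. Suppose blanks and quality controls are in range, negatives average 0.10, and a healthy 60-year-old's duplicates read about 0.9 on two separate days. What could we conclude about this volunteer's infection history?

An indirect ELISA detects serum IgG bound to the coated antigen. Both pp150 and pp28 are strongly immunogenic CMV proteins, and because the virus persists for life, IgG generally remains detectable for decades. Your cutoff is 0.21, so 0.9 is about four times the cutoff and nine times the negative mean, reproduced across days.

Could antibodies to residual E. coli proteins give that signal with serum at 1:10? The coating supplies only about 1 ng of protein per 100 µl well, and contaminants would be a small fraction of that after nickel purification. Your negative donors will also carry antibodies to E. coli, yet they read just 0.10. That makes contamination an unlikely explanation for 0.9.

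This volunteer is CMV IgG seropositive and belongs in your previously infected group, with the virus presumably carried latently. The reading doesn't date the infection or indicate whether it is currently active, and your grouping requires neither.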